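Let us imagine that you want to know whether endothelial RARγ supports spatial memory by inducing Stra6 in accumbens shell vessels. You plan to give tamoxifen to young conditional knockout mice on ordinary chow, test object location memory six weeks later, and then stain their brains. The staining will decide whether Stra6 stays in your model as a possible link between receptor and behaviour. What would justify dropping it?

You might say, "Plenty of Stra6 left in the knockouts." But that is just what you get on chow, even though these vessels need RARγ for most of their early Stra6 induction. You could discard your candidate for the wrong reason.

So test that first link separately, and pay attention to the order. Take vitamin A away, remove the receptor, and only then give the vitamin back. The dams start a 0 IU/kg diet at embryonic day 14, and the pups stay on it. At four weeks, knockouts and Cre-negative littermates get 2 mg of intraperitoneal tamoxifen on each of three consecutive days. From week five to week six they eat 14,000 IU/kg, while some of both genotypes remain depleted. Now compare how far staining rises above those baselines. In knockouts, the rise is almost abolished.

Notice that you have learned about one week of induction. Linking that to memory takes its own experiment, particularly as these animals were deprived during development. For our project, then, we keep Stra6 in the model and run the refeeding cohort before the behavioural one.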